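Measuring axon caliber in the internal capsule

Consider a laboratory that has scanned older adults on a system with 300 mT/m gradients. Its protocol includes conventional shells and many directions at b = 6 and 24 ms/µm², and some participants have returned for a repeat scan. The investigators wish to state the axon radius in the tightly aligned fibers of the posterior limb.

Estimate the radius in two ways, and require agreement before calling it axonal. The spherical mean (SM) and spherical variance (SV) describe the same cylinders if the model holds. Each can nevertheless repeat closely while differing systematically from the other.

Obtain SM and SV as the normalized order-zero and order-two norms of a Rician harmonic fit through order six. Average within segments until SNR reaches roughly 100. Then calculate

r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with y = √b·SM or y = b^(3/2)·SV/(2bD∥ − 3).

Subscript 1 denotes the weaker high shell, and D∥ is parallel diffusivity fitted at b ≤ 6. In κ = 7γ²G²δ/(48D₀), γ is the gyromagnetic ratio, G and δ are pulse amplitude and duration, and D₀ is about 2.5 µm²/ms.

Test the paired differences, taking rescan agreement as the benchmark. Check noise, dispersion and, above all other parameters, D∥. A remaining gap calls for reporting both as effective MR radii. Although SV cancels cell bodies, thick glial processes are imperfectly isotropic and can increase both values, ordinarily SM faster. Their role in living tissue remains unproven.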